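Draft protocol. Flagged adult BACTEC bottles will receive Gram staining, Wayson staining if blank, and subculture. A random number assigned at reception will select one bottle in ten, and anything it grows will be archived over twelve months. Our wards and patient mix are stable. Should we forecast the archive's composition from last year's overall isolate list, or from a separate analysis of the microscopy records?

Comments. A shifting patient population would be the usual objection, but yours is stable.

Tests with a common weakness can err together, as when every slice of an eye scan shows a false gap because all depend on the same polarization. Likewise, isolates missed by both stains can be about half yeasts, mostly Candida albicans, and forecasting those requires each group's miss rates.

That distortion needs staining to decide which bottles are included. Here a random number decides, so the overall list is appropriate.

1. Take each group's proportion from last year's isolates.
2. Multiply by one tenth of the expected annual isolate total.
3. Allocate storage accordingly, allowing for ordinary sampling variation.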